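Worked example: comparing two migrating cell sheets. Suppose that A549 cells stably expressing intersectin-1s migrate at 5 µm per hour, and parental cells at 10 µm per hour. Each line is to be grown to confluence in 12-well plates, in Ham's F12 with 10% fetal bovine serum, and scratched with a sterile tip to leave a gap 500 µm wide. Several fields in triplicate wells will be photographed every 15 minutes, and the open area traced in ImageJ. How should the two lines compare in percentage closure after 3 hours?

I'll start with what a scratch assay relies on. It suits adherent cells that form a continuous monolayer, stay attached beside the wound and advance with a traceable edge. A549 cells are adherent epithelial carcinoma cells that do all of this on tissue culture plastic. Could intersectin-1s alter adhesion enough to spoil the comparison? The sheet would have to peel away or scatter so much that its boundary lost meaning. Nothing here suggests that, and either would be obvious in images taken every 15 minutes.

Next I wonder about division, since the cells are in 10% serum and the lines might proliferate at different rates. With a doubling time of roughly a day, cell number could rise by about 9% in 3 hours, and probably less at confluence. The difference between the lines would be smaller still, and most new cells would appear well behind the edge, adding density rather than immediately covering the gap. To explain a twofold difference, division would have to supply about half the parental advance. That is implausible over this interval, so I see no need for a division blocker.

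That leaves the geometry. I take the stated speeds as the average advance of each edge, and both edges move inward. Parental cells cover 2 × 10 × 3 = 60 µm, leaving 440 µm. The intersectin-1s cells cover 2 × 5 × 3 = 30 µm, leaving 470 µm. For a fixed length of scratch, the fractional loss of area equals the fractional loss of width. These advances are small, but measurable by comparing each field with its own starting image.

I therefore expect about 12% closure for parental cells and 6% for intersectin-1s cells after 3 hours. The expressing line closes half as much, a difference of 6 percentage points, with both wounds still mostly open.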